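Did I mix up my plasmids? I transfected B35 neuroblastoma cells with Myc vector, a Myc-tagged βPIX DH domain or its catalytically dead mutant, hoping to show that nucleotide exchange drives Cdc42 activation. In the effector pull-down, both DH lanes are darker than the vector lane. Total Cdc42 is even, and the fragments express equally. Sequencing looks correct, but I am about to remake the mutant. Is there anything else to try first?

Your plasmids may be fine. Losing catalysis need not stop a DH domain from binding non-muscle myosin II, which holds Dbl-family exchange factors inactive. By occupying that inhibitor, either fragment could free the cell's own factors to load Cdc42.

Quantify pulled-down over total Cdc42, setting Myc vector to one. Then capture endogenous βPIX with an antibody that cannot recognize the fragment, and blot for myosin IIB. A lower myosin-to-βPIX ratio with both constructs supports displacement without proving causation. Not every lab sees this behavior, so test it before recloning.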